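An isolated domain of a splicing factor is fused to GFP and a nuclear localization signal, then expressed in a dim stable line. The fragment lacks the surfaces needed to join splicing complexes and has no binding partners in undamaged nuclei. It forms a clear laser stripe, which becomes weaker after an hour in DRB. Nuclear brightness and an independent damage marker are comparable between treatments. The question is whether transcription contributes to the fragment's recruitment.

Transcription inhibitors can have two competing effects on an intact splicing factor. They may remove binding sites at damage, but they may also release molecules from splicing, sometimes revealing a stripe in a line that previously showed none. The second effect requires an occupied pool. This fragment has no partners before damage, so DRB has no such pool to release, and a direct comparison with vehicle is appropriate.

For each movie, subtract background and express track intensity relative to its starting value. Divide by the corresponding relative intensity of the whole nucleus. Use undamaged regions to estimate noise, and confirm that GFP alone does not accumulate. Then compare the peak excess above one between DRB and vehicle across independent experiments, keeping laser settings and frame timing fixed.

A reproducible decrease supports the usual conclusion that ongoing transcription helps create or maintain the fragment's binding sites. An expression series is unnecessary for that reading. The result does not identify those sites as R-loops, and the full-length protein would need its own test.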